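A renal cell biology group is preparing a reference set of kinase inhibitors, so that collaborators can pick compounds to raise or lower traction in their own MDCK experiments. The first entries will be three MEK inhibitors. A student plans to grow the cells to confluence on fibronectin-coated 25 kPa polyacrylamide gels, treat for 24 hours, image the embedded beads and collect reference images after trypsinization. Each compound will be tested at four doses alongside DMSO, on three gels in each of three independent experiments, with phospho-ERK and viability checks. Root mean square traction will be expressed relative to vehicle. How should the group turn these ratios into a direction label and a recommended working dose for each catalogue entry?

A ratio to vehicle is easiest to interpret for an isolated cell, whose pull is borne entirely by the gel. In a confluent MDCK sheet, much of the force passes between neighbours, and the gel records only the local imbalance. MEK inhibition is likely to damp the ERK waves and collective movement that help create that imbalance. It could also shift load from junctions onto the gel, so these mechanisms do not settle the direction. Would the vehicle value, on which every ratio depends, be the same in a collaborator's culture? Untreated cells may pull quite differently once their free edges close. If that baseline moves while treated cells change less, one compound could read as raising traction at one coverage and lowering it at another. That is only a risk, but confluent cultures alone cannot exclude it.

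The group should run DMSO and each dose at about 80% coverage and in closed monolayers, with equal culture and exposure times. They should plot absolute traction for both groups, confirming that it exceeds cell-free noise, then calculate log ratios at each coverage with experiments as replicates. The working dose is the lowest that suppresses phospho-ERK, preserves viability and gives an interval excluding no change. Each label should name its coverage, substrate and duration, with separate directions wherever the two states disagree.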